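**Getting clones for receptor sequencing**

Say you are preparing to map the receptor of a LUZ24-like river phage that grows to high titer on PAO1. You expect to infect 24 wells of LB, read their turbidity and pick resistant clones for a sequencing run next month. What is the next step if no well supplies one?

**Suspect weak killing.** A high titer doesn't guarantee selection. Some phages of this group replicate in LB while leaving PAO1 largely alive. With acetate minimal medium, they clear it and select mutants that have lost the receptor Psl.

**Will switching definitely work?** No. It works for two closely related phages in one PAO1 background, but experience differs from lab to lab. Test it by reading OD600 hourly for 24 hours at 37°C in both media. Use triplicates starting at 10⁵ CFU/mL, with and without one phage per cell. Clearing beside growing controls shows killing, though not its mechanism or the survivors' identity.

**Reselect.** Grow PAO1 to OD600 0.5 in MOPS minimal medium with 20 mM acetate, calcium chloride and ferrous chloride. Put about 10⁵ cells and 10⁸ PFU in each 200 µL well, seal, and shake at 37°C for 36–48 hours. Restreak independent survivors three times, verify resistance, and sequence with the parent. Establish the receptor by adsorption and complementation.

Adopt this selection if minimal medium clears in your test, and screen other conditions if neither medium does.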